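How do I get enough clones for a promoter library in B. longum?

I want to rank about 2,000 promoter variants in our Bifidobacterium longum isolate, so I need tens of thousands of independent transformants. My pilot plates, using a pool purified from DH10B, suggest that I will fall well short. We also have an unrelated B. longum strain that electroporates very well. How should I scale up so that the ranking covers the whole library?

Most people would first pass the pool through the easy strain, hoping for some protective methylation. That can cost you coverage, because another strain's methylation, even within B. longum, can transform worse than none. Nobody knows how often. Instead, amplify the pool in dam⁻ dcm⁻ E. coli, keeping enough colonies to preserve its diversity. Pilot that DNA in your isolate, and divide the clones needed by the clones per pulse to plan your electroporations. Use a Bifidobacterium donor only if it is a methylation-intact derivative of your isolate or demonstrably compatible.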